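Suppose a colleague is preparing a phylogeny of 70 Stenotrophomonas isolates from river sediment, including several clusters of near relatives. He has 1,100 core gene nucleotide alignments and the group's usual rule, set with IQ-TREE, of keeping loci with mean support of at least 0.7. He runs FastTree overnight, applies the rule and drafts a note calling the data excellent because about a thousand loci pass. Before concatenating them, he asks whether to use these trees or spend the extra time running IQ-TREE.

He should run IQ-TREE, and hold back the claim about data quality. For core genes from these bacteria, FastTree's SH-like supports can be much higher on average than IQ-TREE's SH-aLRT supports. The same rule can admit roughly nine loci in ten under one program and half under the other. His long list may therefore show only that the rule has stopped discriminating.

The reason for the difference is unsettled. FastTree's simpler model might overstate support, or the programs might treat identical sequences and near-zero branches differently. A more thorough search does not remove it, so another night of FastTree with heavier settings is no solution.

The revision has three steps.

1. He should rebuild each gene tree with ModelFinder, fast search and SH-aLRT, using the IQ-TREE options `-m MFP -fast -alrt 1000`.
2. He should take the mean support over internal branches, divide it by 100, and retain loci reaching 0.7. This is a serviceable cutoff, though it has not been shown to be the best.
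3. He should check what proportion of the 1,100 remains and state it alongside the program and cutoff. A shorter list should not be presented as evidence of a more accurate species tree.

This costs time. With default searches, using IQ-TREE for both the gene trees and the species tree can take around six times as long as using FastTree.

If he cannot afford the full rerun, he can put 30–50 loci through IQ-TREE and compare them with his existing trees on a common scale. Agreement on which loci pass would let him keep his list. Shifted scores in the same order would make an adjusted FastTree cutoff worth trying, though he would have to verify that unproven fix on separate loci. A substantially different order would mean that no cutoff can reproduce the selection. Without that check, he should concatenate only the loci selected with IQ-TREE.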